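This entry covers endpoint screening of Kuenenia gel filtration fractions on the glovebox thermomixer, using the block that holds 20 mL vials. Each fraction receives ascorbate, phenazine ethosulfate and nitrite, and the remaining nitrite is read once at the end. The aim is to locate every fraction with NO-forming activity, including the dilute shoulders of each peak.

1. Use 50 µL of fraction in a 0.3 mL reaction per sealed vial. Ample headspace improves activity, probably by removing inhibitory NO.
2. Set mixing to zero. Despite its appeal for gas transfer, shaking has been seen to lower activity and could hide weak fractions.
3. Keep vials dark at 30 °C for two to four hours, within the linear range, because dilute fractions need time.
4. Allow mixing only if it beats standing in matched replicates with enzyme-free blanks. The warning rests on limited evidence, so a direct check can overrule it.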